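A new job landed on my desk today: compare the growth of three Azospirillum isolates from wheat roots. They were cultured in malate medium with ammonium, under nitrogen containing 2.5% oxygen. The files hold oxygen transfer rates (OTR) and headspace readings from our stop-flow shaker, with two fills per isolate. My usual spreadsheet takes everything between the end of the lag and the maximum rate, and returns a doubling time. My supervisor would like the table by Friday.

That spreadsheet assumes growth stays exponential until the curve hits its ceiling, which is reasonable in air. At 2.5% oxygen I should expect a long, smooth bend instead. Including those hours would inflate every doubling time, perhaps unequally.

Why would it bend? These flasks contain about an eighth of the normal oxygen. Stopping the flow draws that small stock down, and increasing respiration lowers it between stops as well. Less oxygen above the liquid means less driving force into it.

So I will choose the windows myself. For each flask I'll plot ln(OTR) against time, keep the straight stretch, and divide ln 2 by its slope. If trimming the last points keeps raising the slope, I am still in the shoulder. Then I'll check that the larger fill slows sooner and settles lower, as transfer limitation predicts, and look for dips and drift in the headspace readings.

I am extrapolating from sparse evidence in another organism. The isolates' oxygen affinities could matter too, so I'll describe depletion only as a probable contributor.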